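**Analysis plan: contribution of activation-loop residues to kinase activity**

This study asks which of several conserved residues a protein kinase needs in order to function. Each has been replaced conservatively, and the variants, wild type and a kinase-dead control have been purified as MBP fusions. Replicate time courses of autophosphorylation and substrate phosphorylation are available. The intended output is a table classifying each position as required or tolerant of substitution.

Classification will wait until all proteins have been prepared in parallel with both MBP and GST, and also assayed after tag removal. A tag can change a mutant's verdict while leaving wild type active, and replication merely reproduces that construct's behavior. How often this happens is unknown.

Within each format, we will calculate (mutant − dead) / (wild type − dead) from linear rates at equal kinase molarity. Consistently near-zero values will mean "required in vitro," and consistently retained activity will mean "tolerated." Disagreement exceeding variation between preparations will be reported as "construct-dependent."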